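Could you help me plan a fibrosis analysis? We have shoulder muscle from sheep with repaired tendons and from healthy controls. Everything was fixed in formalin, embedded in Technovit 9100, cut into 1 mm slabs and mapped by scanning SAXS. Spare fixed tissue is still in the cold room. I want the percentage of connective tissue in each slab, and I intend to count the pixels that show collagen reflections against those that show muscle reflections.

Check which reflections exist before you count anything. Technovit 9100 can erase collagen's D-period peaks, so a scarred slab could score zero. The myofibril peaks can survive at about 1.4 times their native q, outside your usual windows. Collagen's toughness does not protect its signal.

1. Sum meridional profiles over visible connective tissue. Look for orders at q = 2πn/D, with D near 64–67 nm.
2. If they are missing, measure fibrosis on a registered, collagen-stained section. Missing peaks do not mean missing collagen.
3. Divide the native muscle positions by 0.7, giving starts of roughly 0.25 and 0.43 nm⁻¹, and refine them on summed equatorial sectors.
4. Map muscle by fitting two Gaussians plus background per pixel, with generous position and width bounds. Confirm a position ratio near √3 and scattering perpendicular to the fibres. Do not automatically count the remaining pixels as scar.

The evidence is limited and comes from cattle, so pilot one slab beside fresh sheep muscle and a spare piece processed up to, but excluding, embedding.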